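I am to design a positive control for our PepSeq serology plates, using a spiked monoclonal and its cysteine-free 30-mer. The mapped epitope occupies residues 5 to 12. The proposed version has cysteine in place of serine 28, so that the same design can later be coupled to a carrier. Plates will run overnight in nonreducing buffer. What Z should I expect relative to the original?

Losing a contact residue is the obvious concern, but position 28 lies well outside the mapped epitope. Still, I would be borrowing one molecule's expected score for a slightly different molecule. Pull-down depends on more than the binding site, so a distant edit can change the yield. If I set acceptance limits from the original peptide, I could end up rejecting good plates.

My prediction is a lower Z. It is tempting to imagine two copies pairing up and gripping better, but a single added cysteine tends to cost enrichment in PepSeq. That rests on few antibodies, and disulfides are only a possible reason. Another residue would not guarantee equivalence, since other flanking edits can shift scores considerably in either direction.

I'll run both versions in triplicate and calculate their Z ratio. I'll keep the original as the plate control, set its limits from its own scores, and reserve the cysteine version for coupling.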